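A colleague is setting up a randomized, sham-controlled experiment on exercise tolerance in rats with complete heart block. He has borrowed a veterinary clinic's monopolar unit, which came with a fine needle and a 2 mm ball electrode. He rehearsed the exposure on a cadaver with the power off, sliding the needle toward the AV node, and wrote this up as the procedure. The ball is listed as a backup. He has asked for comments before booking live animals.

The rat AV node lies close enough to the surface to be destroyed by contact heating, so penetration adds avoidable risk. An unpowered rehearsal hides that risk. With current flowing, tissue bonds to the needle, and pulling it free can open a fatal tear. A thicker needle may give more immediate block, but it bleeds just as readily.

The backup is also unsuitable. At 2 mm, a tip generally catches the aorta, and he should expect to lose most animals.

He should replace both with a 0.8 mm wire polished to a dome. With the right auricle held back by a swab, he should lay it on the muscle between the fat pad and aortic root, leaving a visible gap beside the aorta. A starting dose is 25 W for 3 seconds in coagulation mode, repeated once if conduction persists a minute later. Shams get identical placement without current.

Some groups do succeed with needles, and findings conflict. Before randomizing, he should check survival and four-week block in a few rats using this unit.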